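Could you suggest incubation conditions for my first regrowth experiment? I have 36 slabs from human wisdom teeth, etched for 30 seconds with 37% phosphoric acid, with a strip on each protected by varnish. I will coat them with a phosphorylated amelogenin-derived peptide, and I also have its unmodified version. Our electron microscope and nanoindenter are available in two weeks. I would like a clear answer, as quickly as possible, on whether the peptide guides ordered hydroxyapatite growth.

Most people would reach for a concentrated calcium phosphate buffer to get mineral quickly. That risks discarding a good peptide. Such buffers can leave a disordered crust on coated and bare slabs alike, even with trace fluoride, probably because precipitation outruns growth from the surface.

Use artificial saliva and budget six days. Note its ingredients, and give the strong buffer just a comparison arm.

First warm both media without slabs at 37 °C for 24 hours. Sediment or rising extinction at 405 nm in the saliva means you should cut calcium, phosphate or pH and recheck. Then run phosphorylated, unmodified and uncoated groups, changing the liquid daily and sampling on days three and six. You want the controls to stay nearly bare.

Look in cross-section for aligned crystals extending from the enamel, then calculate hardness recovery as (treated − etched)/(sound − etched), taking the protected strip as sound. If everything is disordered, revisit the medium. These conditions come from limited in vitro work, so let your controls guide adjustments.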